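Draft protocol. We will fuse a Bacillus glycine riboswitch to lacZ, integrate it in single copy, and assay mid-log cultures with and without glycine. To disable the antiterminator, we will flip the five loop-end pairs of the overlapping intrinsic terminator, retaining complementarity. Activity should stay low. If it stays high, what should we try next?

Comments. You are editing a part that serves two structures. An edit aimed at one job often spoils the other, as when mutating a membrane protease's catalytic residues also loosens its hold on a partner that it protects.

Here the second job is termination. Losing it would raise lacZ activity and make a correct antiterminator model look wrong. In a purine switch, four loop-end flips can impair termination despite intact pairing, for unknown reasons. For your hairpin that is only a suspicion, so test it.

1. Build one, two, three and more flips from each end of the shared segment.
2. Copy each mutant and the wild type without the aptamer and upstream antiterminator strand.
3. Keep mutants whose copies terminate like wild type.
4. Draw conclusions from the smallest that stay off with and without glycine.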